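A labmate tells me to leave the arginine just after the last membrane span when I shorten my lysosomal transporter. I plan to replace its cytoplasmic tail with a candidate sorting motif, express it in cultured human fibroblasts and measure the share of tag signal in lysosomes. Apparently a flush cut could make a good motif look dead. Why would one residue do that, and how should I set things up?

The cause is unsettled. Basic residues on the cytoplasmic side help set a helix's topology, so losing one may leave the helix poorly seated. Alternatively, the residue may supply spacing or context that trafficking machinery needs to bind the motif.

The effect itself is clear for rhodopsin in wild-type mouse rods. The tailless protein fails to reach the outer segment with its motif alone, and restoring the flanking lysine gets about a third there. Putting back the native residue works under either explanation. Your transporter in fibroblasts lies outside that evidence, so regard a missing arginine as a possible confound.

Tag the opposite terminus and compare the bare truncation, motif alone, a native stub containing arginine, and arginine plus motif. Add alanine plus motif to learn what the position supplies. Rescue with arginine only means you should keep it, rescue with both means you should optimize spacing, and rescue with neither calls for restoring more tail.

Make arginine plus motif your main construct, and score its lysosomal share against the arginine stub.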